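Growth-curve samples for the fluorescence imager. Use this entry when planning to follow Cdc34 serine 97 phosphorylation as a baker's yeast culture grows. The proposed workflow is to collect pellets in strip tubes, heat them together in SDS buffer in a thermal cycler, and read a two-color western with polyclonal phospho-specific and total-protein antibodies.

1. Drop the thermal cycler step. Hot SDS extraction can erase this signal even with fluoride and EDTA present.
2. Pellet cold, freeze immediately, and break the cells with glass beads in buffer containing fluoride, EDTA and protease inhibitors. Bead lysates give the band without enrichment.
3. Load about 50 µg in Laemmli buffer, leaving it unheated as a safeguard.
4. Read both channels, since protein abundance may change during growth.
5. Repeat any blank hot SDS sample alongside an unheated bead lysate before scoring that time point as unphosphorylated.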